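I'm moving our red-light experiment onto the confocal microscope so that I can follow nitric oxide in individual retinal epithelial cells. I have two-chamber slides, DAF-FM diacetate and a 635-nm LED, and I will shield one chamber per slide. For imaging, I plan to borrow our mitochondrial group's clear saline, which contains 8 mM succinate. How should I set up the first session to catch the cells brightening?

Change the saline first, because with succinate, red light can push the signal below the shielded control. Fuel-free saline may show no effect, whereas pyruvate favors a rise of around 15%. Imaging single cells does not remove this dependence.

Use DPBS with 8 mM sodium pyruvate at 37°C. Run succinate and fuel-free slides in the same session with identical settings, and calculate 100 × (lit − shielded)/shielded per slide, keeping the raw intensities. The evidence covers only one cell line, so let these slides establish your expected direction.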